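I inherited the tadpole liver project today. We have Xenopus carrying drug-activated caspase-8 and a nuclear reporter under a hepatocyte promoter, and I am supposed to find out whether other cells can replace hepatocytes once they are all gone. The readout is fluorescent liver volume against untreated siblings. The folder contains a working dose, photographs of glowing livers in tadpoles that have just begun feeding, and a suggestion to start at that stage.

I first need to know how fast those livers are dividing. Immature cells might express caspase only after washout, then multiply and mimic replacement by progenitors. Neither a bright reporter nor more drug would prevent that. I'll label untreated tadpoles with EdU for 48 hours at successive stages, look for a decline, and pilot ablation before and after it. I want virtually no hepatocytes, especially EdU-positive ones, two to four days after washout. This reasoning comes from zebrafish pancreas, so my pilot must establish whether waiting helps in frogs.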